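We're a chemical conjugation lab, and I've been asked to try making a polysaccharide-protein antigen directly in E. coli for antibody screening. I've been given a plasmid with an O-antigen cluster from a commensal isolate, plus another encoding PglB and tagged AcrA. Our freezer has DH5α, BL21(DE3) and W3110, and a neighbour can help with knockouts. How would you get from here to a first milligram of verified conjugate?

Use W3110 and ask your neighbour to delete waaL, so the ligase stops diverting O-antigen onto LPS. Allow six to eight weeks.

- Check the plasmids first. They need compatible origins and different markers, and AcrA needs a periplasmic signal peptide. PglB prefers an acetamido sugar at the reducing end, which is likely if the cluster relies on host WecA.
- While the knockout is being made, put the cluster into ordinary W3110 and look for an LPS ladder by silver stain or antiserum.
- Transform both plasmids into the knockout. Grow 25 mL cultures in Terrific Broth to OD600 0.6, induce as the promoters require (typically 0.2% arabinose or 0.1 to 0.5 mM IPTG), and leave overnight at 28°C.
- Blot for the tag, looking for a ladder above AcrA at about 40 kDa. Include a no-cluster control and, ideally, inactive PglB.
- Scale to 4 to 6 litres, as yields can be below 1 mg/L. Extract the periplasm, remove EDTA before any nickel column, then follow affinity capture with anion or size exclusion chromatography.

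Verify with a glycan-specific blot, loss of the ladder after proteinase K, and glycopeptide MS, then measure protein and sugar separately. Keep unglycosylated AcrA for counter-screening antibodies.

Deleting waaL is often enough. If little AcrA shifts despite good PglB expression, try also deleting wbbH through wbbL before scaling up, as these leftover O-antigen genes hinder some systems. The benefit with PglB is uncertain, so compare both hosts.

If you get LPS but no conjugate, try PglL with its own acceptor tag, or couple acid-released polysaccharide using your usual chemistry.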